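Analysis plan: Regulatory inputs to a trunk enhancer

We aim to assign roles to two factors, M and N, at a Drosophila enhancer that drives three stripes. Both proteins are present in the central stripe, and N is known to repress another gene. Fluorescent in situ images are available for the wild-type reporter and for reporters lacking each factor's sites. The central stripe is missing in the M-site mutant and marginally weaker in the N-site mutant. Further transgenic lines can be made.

Such images can arise in two ways. M may activate the enhancer while N contributes little. Alternatively, N may be able to silence the stripe but be prevented from doing so by M. In that case, loss of M sites releases the repression, whereas loss of N sites removes something that was already inactive. Neither the single mutants nor depletion of M can separate these accounts.

**Deciding construct.** We will make a reporter lacking both sets of sites and assign no roles before scoring it.

**Measurement.** All four genotypes will share a landing site and staining batch. Each stripe will be measured separately against a co-stained reference, because normalizing to an embryo's maximum masks overall shifts.

**Contrasts.** We will calculate D1 = N-site mutant − wild type and D2 = double mutant − M-site mutant.

- If D1 is about zero or slightly negative and D2 is clearly positive, we will infer counter-repression, without excluding additional activation by M.
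- If both are positive, we will describe N as a conventional repressor opposing activator M.
- If the stripe does not return, M will remain a candidate activator that could instead oppose an untested repressor.

**Directness.** We will misexpress N ventrally with each reporter, aiming for 10 to 25 embryos per group. Each embryo's exposed minus unexposed normalized peak will be compared with control values by a rank-sum test. Counter-repression predicts repression of any remaining signal in the M-site mutant and none in the double. Responses persisting without N sites will be considered probably indirect.

**Mutation checks.** We will map every substitution against predicted and footprinted sites. A widened rescued stripe may indicate damage to another repressor's site. Small decreases will carry little weight because they can vary between fragments.

**Limits.** The precedent is a single enhancer and establishes neither mechanism nor prevalence. Conclusions will refer to sequences until independent evidence identifies the proteins.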